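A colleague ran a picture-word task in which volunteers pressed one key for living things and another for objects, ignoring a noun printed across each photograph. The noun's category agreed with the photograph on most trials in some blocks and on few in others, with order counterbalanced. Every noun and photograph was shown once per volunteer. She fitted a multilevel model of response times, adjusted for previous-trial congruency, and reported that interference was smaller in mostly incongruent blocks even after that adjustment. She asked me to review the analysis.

No noun was ever shown twice to the same person, and that settles the main question a reviewer should ask.

When a few distractors recur, each can retrieve the response made at its last appearance, even several trials back. Responding is faster if that response is needed again. Such matches favour congruent trials more strongly in mostly congruent blocks, so they can produce the whole block difference while escaping previous-trial covariates. In those designs, one codes whether the word's last response matches the current one and adds that term. Evidence for this account is mixed across laboratories, so it needs testing in each dataset with recurring words.

Here a noun has no earlier appearance to retrieve, as a quick count of nouns per volunteer can confirm. There is nothing to code, and her model, with `cong * block_type` and `cong * prev_cong`, is appropriate. She should report the congruency-by-block estimate with its confidence interval and keep her conclusion that the difference goes beyond the previous trial's congruency. I recommend no changes.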